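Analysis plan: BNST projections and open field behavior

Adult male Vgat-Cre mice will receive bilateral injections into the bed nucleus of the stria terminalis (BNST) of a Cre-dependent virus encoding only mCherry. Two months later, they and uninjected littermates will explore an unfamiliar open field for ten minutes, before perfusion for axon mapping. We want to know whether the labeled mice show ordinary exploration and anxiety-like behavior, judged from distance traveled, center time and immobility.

The virus carries only a fluorescent reporter, so the BNST GABAergic neurons remain alive. Killing these cells bilaterally with diphtheria toxin A makes male mice epileptic by two months, and immobility in a new arena would then call for seizure screening before interpretation. Expressing mCherry alone does not produce that epilepsy, so the shared target and interval give no reason to add seizure scoring or EEG. We will track the mice blind to group, compare the three measures with confidence intervals, and interpret them as ordinary indices of exploration and anxiety-like behavior.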